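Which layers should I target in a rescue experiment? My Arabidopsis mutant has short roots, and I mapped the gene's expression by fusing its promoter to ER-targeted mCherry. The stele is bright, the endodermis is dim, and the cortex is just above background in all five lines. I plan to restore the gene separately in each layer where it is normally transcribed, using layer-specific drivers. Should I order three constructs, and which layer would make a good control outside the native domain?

**Best answer:** A list based on brightness could label the endodermis and cortex as native sites when they only receive fluorescent protein, so you would mistake ectopic rescue for normal function. ER-targeted mCherry constructs can also yield free mCherry, which passes through plasmodesmata. All five lines would share that flaw.

Before ordering, take thin, highly magnified confocal sections through the nuclei, with exposure set for the dim layers. Score each layer separately. A network with a ring around a dark nucleus is ER signal, and it qualifies that layer for your list unless the protein was merely inherited through division. Filled nuclei and cytoplasm, fading away from an ER-labeled stele, indicate probable import. Haze crossing cell outlines suggests optical spillover.

Imported protein could conceal weak transcription, so confirm the boundary with RNA in situ hybridization or the same promoter driving ER-targeted CFP at comparable sensitivity. Then build drivers for the confirmed layers, and choose your control from a layer that tests negative. Don't substitute a brightness threshold, because the mobile fraction has not been quantified.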